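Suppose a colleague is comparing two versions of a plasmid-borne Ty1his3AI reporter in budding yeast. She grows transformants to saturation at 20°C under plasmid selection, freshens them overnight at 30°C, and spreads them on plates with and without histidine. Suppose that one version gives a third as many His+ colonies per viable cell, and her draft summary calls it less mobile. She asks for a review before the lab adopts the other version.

These counts arise from cells that acquire the marker, persist until sampling and form colonies, so they need not record every event. With a single chromosomal reporter in BY laboratory strains, apparent rates can fall severalfold by early stationary phase, and regrowing density-fractionated stationary cells overnight at 30°C can lower the His+ fraction. For plasmids, this is only a risk, but avoiding it costs little. Before choosing a construct, she should repeat the comparison in mid-exponential phase after similar doublings, plate without outgrowth, and report the result as apparent mobility.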